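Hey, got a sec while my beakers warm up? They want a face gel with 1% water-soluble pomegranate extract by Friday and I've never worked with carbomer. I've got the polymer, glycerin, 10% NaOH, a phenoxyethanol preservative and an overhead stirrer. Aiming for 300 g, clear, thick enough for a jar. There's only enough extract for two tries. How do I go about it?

I'd use 0.7% carbomer, neutralise to about pH 5.5 and add the extract last. Make a blank gel first, since the extract's acids and salts can thin carbomer and its tannins can cloud it.

For 300 g, weigh out 2.1 g carbomer, 12 g glycerin, 3 g extract and preservative at the supplier's dose, typically 2.4 g. Allow roughly 6 to 8 g of your 10% NaOH, with deionised water making up the rest, about 273 g.

- Reserve 30 g of water for dissolving the extract.
- Sift the carbomer into the remaining water at around 800 rpm, then slow down and mix for 20 to 30 minutes until lump free. If it's an Ultrez grade, let it wet on the surface before stirring. Neither needs heat, so let those beakers cool.
- Mix the preservative with the glycerin and stir it in.
- Wearing goggles and gloves, add NaOH dropwise to about pH 5.2. It thickens quickly, so stir slowly with the blade submerged to keep bubbles out.
- Fold in the dissolved extract, adjust to pH 5.3 to 5.7 and make up to weight. Avoid overshooting, because pomegranate browns as pH rises.

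Before committing a full batch, try 0.2 g of extract in 20 g of blank gel and leave it overnight. If it thins, recheck the pH first, then raise the carbomer to 0.9 or 1% with proportionally more NaOH. If it clouds, check the extract in plain water at the same strength. Haze there calls for filtering, while haze only in the gel suggests incompatibility. In that case, ask about using less extract, or try about 1% clear-grade xanthan, accepting a softer gel.

Expect a yellow to amber tint even when it's clear. Make the final batch by Thursday so you can recheck pH and thickness after a night's rest.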